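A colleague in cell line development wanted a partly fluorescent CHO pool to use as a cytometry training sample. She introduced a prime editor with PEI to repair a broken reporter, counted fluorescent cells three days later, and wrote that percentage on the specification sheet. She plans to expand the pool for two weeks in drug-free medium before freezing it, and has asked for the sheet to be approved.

Approval should wait. In HEK293 cells, even permanent, growth-neutral edits become rarer after day 3, probably through delivery toxicity. CHO cells may differ, so she should recount every three days and specify the stable value. If it drops, she should sort, allow recovery, and track equal mixtures of positives and negatives for twelve days. Unchanged ratios point to delivery. A less toxic reagent or a selectable integrated editor can improve yield. For integration, she should prefer CAG to the CMV promoter and confirm editor expression before faulting the guide.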